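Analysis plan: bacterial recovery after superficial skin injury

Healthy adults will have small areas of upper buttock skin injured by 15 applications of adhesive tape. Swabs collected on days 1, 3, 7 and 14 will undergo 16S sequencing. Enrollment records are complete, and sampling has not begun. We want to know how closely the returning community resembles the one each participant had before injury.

Recovery will be measured against both a surface and a deep baseline. Returning communities tend to resemble the surface on day 1 but the deeper stratum corneum by day 14, so a surface reference alone can understate recovery.

The fresh wound will not serve as the deep baseline. Bacteria live mainly in the outer layers, and their DNA becomes undetectable at this site by about 15 strips. A swab there would probably fail or reflect contaminants, making follow-ups look falsely distant.

1. We will first measure 16S load by qPCR after 0, 5, 10 and 15 strips, because results are mixed across laboratories and counts depend on tape and pressure. The deepest level reliably above blanks, provisionally 10 strips, will be the deep reference.
2. On day 0, three separate patches of about 2 cm² on one buttock will receive 0, 5 and 10 strips, adjusted to the pilot.
3. Each will immediately be sampled once, with about 50 firm strokes of a moistened swab. Separate patches guard against swabbing removing bacteria or mixing layers.
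4. Four unswabbed patches on the opposite buttock will receive 15 strips each. A different one will be sampled at each visit, alongside intact skin to estimate natural drift.
5. Air-exposed swabs will be processed in parallel, and every baseline must exceed them. Any pre-amplification will be checked for distortion of composition.
6. We will calculate weighted UniFrac distances from each follow-up to that participant's own surface and deep baselines, since people differ more than depths do. Both trajectories will be reported.

Resemblance to the deep baseline will not be taken as proof that it is the true resident community. A return to the surface composition may take longer than our 14 days.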